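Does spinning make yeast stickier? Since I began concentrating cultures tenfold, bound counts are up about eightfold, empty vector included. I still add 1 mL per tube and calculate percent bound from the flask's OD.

Probably not. You're adding ten times as many cells but calculating from the unconcentrated flask's OD, so an eightfold rise in both strains is about what you'd expect.

1. Divide the percentages from the concentrated runs by ten. That puts binding at roughly 80% of its earlier value, plausibly from losses in the spin or binding sites starting to saturate.
2. From now on, measure the OD of the suspension you actually add, diluted into the linear range, and use that as your input.
3. To compare with older runs, resuspend to the original density, since crowding changes both aggregation and the fraction that can bind.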